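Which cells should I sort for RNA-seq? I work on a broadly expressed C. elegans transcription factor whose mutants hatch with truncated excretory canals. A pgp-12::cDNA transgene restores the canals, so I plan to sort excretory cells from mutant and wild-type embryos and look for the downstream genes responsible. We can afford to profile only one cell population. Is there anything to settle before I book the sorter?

Settle where the factor acts, because your choice of population rests entirely on pgp-12. Despite their reputation, both pgp-12 and glt-3 drive reporters in additional embryonic tissues, and canals start growing before hatching. Your factor could be controlling a signal in another tissue. In that case, sorted excretory cells would show secondary responses, while the direct targets would be in the cells you discarded.

Your rescue is compatible with autonomy, and the risk is of unknown size, since the extra expression is a qualitative observation with no demonstrated false rescue. I would resolve it this way.

First, decide when the factor must act, and image a reporter for your own promoter fragment across that interval. Look at entire embryos, preferably at the rescue construct's copy number. This is the most valuable check. More pgp-12 lines would all share the same uncertainty.

Next, repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. Expression from it has been seen only in the excretory cell, beginning in threefold embryos. Check onset against your reporter and single-cell RNA data. It may come on after lumen initiation, so failure to rescue would be inconclusive.

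Then add ZF1 to the endogenous protein and drive ZIF-1 with the same fragment, which removes maternal protein as well. Keep a tag-only strain without the driver, and compare its hatching and canals with those of untagged worms. The embryo's own ZIF-1 degrades tagged proteins in early somatic cells, so work in the viable zif-1(gk117) background if your factor is needed that early.

Finally, confirm that neighbors keep the protein while the excretory cell loses it, and that driver-only canals are normal. A worse defect with the tagged allele over a null suggests incomplete removal. Some lumen may also have formed before depletion began.

If the cleaner rescue or depletion points to the excretory cell, book the sorter.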